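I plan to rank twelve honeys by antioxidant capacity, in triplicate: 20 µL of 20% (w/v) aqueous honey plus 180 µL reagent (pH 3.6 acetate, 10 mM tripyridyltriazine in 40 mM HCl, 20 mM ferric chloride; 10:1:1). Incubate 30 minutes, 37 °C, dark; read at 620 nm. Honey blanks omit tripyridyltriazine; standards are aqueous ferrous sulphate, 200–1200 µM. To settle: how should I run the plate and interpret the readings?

The signal comes from Fe(II) bound to tripyridyltriazine. Its peak is near 593 nm, but the band is broad, so reading at 620 nm costs samples and standards the same small amount of sensitivity.

Could glucose and fructose contribute? They reduce metal ions readily in hot alkali, where they form enediols, but barely react at pH 3.6 and 37 °C. Each well also holds a similar amount of sugar, roughly 1.5%, so any slight effect on colour is shared and will not reorder the honeys. Their own colour varies much more, and the blanks remove that.

Prepare and warm the reagent fresh. Triplicates of twelve honeys, their blanks, six standards and a water zero fit in 93 wells. Add reagent with a multichannel pipette and keep timing equal, because phenolics are still reacting at 30 minutes. Subtract the water zero throughout, and each honey's background colour from its reading. Dilute and repeat anything above 1200 µM.

Multiply µM Fe(II) equivalents by 0.5 to obtain µmol per 100 g honey, and rank the means, reporting standard deviations. Higher values mean greater ferric-reducing antioxidant capacity.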